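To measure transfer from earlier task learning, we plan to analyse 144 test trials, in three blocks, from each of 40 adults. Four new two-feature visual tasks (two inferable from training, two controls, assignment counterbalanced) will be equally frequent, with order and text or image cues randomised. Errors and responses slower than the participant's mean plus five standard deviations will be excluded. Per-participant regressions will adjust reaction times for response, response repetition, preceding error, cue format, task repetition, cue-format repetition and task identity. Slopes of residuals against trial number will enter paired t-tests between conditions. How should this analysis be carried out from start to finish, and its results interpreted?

The adjustment depends on whether each person's trials can separate your nuisance variables. Strong correlations would make the coefficients unstable, but randomising task order and cue format leaves most of these predictors nearly independent. You will have roughly ten coefficients for perhaps 120 to 135 retained trials, which is adequate. Even correlated nuisance predictors would mainly destabilise their individual coefficients, leaving the fitted values and residuals you need largely unaffected.

It is also reasonable to ask whether adjusting for task identity removes the transfer effect, since task determines condition. It does remove each task's mean, including any constant advantage for inferable tasks. However, all four tasks are spread throughout the session, so their changes over time survive almost intact, and those are what you are testing.

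You can proceed as planned. Code repetitions and preceding errors from the complete sequence before excluding anything, treating block openings consistently. Remove errors and responses above each participant's cutoff, fit that person's regression across both conditions with task identity as a categorical predictor, and save the residuals. Regress these on the original trial number separately for inferable and control tasks, using up to 72 trials each. Then compare the 40 pairs of slopes with a paired t-test on 39 degrees of freedom, reporting the difference in milliseconds per trial and its confidence interval. A more negative inferable slope means faster improvement, which counterbalancing lets you attribute to the tasks' relationship with training. Plot reaction times with task means retained, alongside error rates by block, to see where the conditions start and whether speed was bought with accuracy. A shallower inferable slope with a faster start would suggest an immediate benefit that the controls catch up with. Similar slopes would mean no detected difference in improvement rate, while leaving a constant transfer benefit possible.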